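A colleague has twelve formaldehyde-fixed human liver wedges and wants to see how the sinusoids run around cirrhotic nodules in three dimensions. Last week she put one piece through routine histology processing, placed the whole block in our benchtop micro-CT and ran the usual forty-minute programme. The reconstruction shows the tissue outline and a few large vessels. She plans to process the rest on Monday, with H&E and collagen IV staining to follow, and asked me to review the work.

Most people would try unstained paraffin first, and rightly, because it can show cellular detail. However, a quick whole-block scan wastes the weak contrast between tissue and wax. She should pilot a narrow core, scan for many hours, and apply drift correction and phase retrieval. Laboratories get mixed results and liver can be difficult, so she should check her slices against stained sections of that core before embedding anything else.

If the sinusoids remain untraceable, she should freeze-dry fixed, unstained pieces, since air roughly triples the density step at protein boundaries. Eosin alone may not rescue the scan. The order is to acidify with acetic acid, wash in phosphate-buffered saline and then ultrapure water, dehydrate in ethanol, snap-freeze and lyophilise. After scanning in a dry, closed holder, she can rehydrate and embed in paraffin for H&E and immunostaining.

The architecture largely survives, but pieces may shrink to about 30% of their volume, or two-thirds of their length. Evidence for this route is limited, so she should measure her own shrinkage and compare staining with a conventionally processed neighbouring piece.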